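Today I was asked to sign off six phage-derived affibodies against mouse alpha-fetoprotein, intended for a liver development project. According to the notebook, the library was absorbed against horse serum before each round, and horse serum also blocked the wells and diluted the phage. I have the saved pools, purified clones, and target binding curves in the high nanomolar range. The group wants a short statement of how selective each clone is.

The usual approach would be to test an irrelevant protein and leave out serum components because the library was absorbed against them. Its flaw is that it treats absorption as proof of removal. Clones can come through that step and bind a relative of the target in the blocker just as tightly as the target, while ignoring irrelevant proteins. The reason is unsettled and the frequency unknown, so I need to check these six directly.

First I will list the blocker's proteins and compare them with the target by fold and sequence. Alpha-fetoprotein belongs to the albumin family, so horse albumin is my priority control. Vitamin D-binding protein and afamin are further relatives to consider.

Next I will run each saved pool in phage ELISA on target wells and serum-only wells. High serum background would strengthen my concern, although low background would not replace testing the clones.

Then comes the deciding experiment, with purified horse albumin. I will record whether it is defatted and titrate each clone against it and the target in twofold steps from about 0.08 to 10 µM, going lower if responses saturate.

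Albumin cannot be my unrelated control here, so I will use horse IgG, which the library also met. If there is room, I will add an unrelated acidic protein to match the target's charge. Both need only the top binder concentration. The unselected scaffold goes against the same panel, bearing in mind that the original affibody parent itself binds IgG. Horse transferrin will give me a cleaner negative.

I will report Kd(horse albumin)/Kd(target) per clone, keeping orientation and fitting model identical. A value near one means no discrimination. I will mark Kd values beyond my range as approximate, and any affected by avidity as apparent.

Albumin binding with clean controls suggests a shared epitope, whereas broad binding suggests stickiness. If selectivity falls short, I will propose a different blocker, counter-selection on purified albumin and fresh measurements.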